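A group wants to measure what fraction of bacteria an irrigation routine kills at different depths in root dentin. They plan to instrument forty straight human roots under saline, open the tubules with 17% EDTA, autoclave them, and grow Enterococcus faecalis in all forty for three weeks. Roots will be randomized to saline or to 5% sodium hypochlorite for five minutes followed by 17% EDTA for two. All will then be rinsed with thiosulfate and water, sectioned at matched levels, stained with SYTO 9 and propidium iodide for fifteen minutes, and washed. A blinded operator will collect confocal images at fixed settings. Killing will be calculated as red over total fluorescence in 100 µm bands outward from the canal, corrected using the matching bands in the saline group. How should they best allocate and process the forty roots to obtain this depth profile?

Randomization, matched section levels and blinded imaging deal with variation between roots and with operator choice. Thiosulfate stops the hypochlorite from acting during staining, and the saline group accounts for bacteria that die naturally or during sectioning. The correction nevertheless assumes that red and green fluorescence mean the same thing in both groups.

That is doubtful, because dentin itself fluoresces and can retain dye, and only one group has its dentin chemically altered after infection. Hypochlorite attacks the organic matrix, and the subsequent EDTA removes mineral and widens tubules. Both can change background fluorescence and dye retention, most strongly near the canal. The initial EDTA treatment, shared by all roots, does not equalize this later exposure, and washing need not remove bound dye. Extra green from the matrix would read as survival, while extra red or diminished green would read as killing. Either could produce a smooth, reproducible gradient with depth, just where a real effect is expected. Saline roots cannot correct it, and with all forty infected, none would show how much of the profile appears without bacteria.

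Hypochlorite can also destroy cells and damage the nucleic acids that propidium iodide must bind. Killed bacteria may therefore vanish from the ratio instead of turning red. Near the canal, where this loss should be greatest, background could dominate the remaining signal, and the best disinfected band could appear poorly disinfected. The size of these effects cannot be predicted from the description, but they bear directly on the quantity sought, which justifies giving up some replication.

The group should randomize before inoculation, assigning fourteen infected roots to each main arm and twelve to two controls. Eight should remain sterile through the same incubation, four receiving each irrigation, so that red and green backgrounds can be subtracted by treatment and depth before ratios are calculated. Four should be infected, heat-killed and then given the full routine. With all forty stained and imaged identically, a killed fraction should be reported only for bands where those four read as essentially all dead.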